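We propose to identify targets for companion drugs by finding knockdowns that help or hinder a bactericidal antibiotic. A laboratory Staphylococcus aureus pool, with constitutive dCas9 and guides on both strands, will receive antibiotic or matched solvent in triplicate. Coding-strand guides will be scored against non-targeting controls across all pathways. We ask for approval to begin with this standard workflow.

Solvent effects are an obvious question, but the matched cultures deal with them. My reservation is that a whole class of reagents goes unread, apparently because it is presumed silent. Things that should not work often work faintly, with large consequences where a little goes a long way. For example, a plasmid for vitamin B12 import can benefit bacteria that lack the polymerase meant to transcribe it, perhaps because background transcription adds up over many copies.

Here the faint activity is repression by template-strand guides, and it matters for dosage-sensitive ribosomal genes. Their strong guides will be lost before dosing, whereas the weak ones persist and, in this species, tend to protect. The proposal would therefore overlook a warning that inhibiting translation could antagonize the antibiotic.

Please amend the analysis before starting. Treat template-strand guides as a separate series of partial loss-of-function alleles, and use them for essential genes left without strong guides. Keep the non-targeting null and display the results by pathway, expecting ribosomal enrichment. Validate by colony counts, using inducible knockdowns tuned to about 50–90% of control fitness without drug.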